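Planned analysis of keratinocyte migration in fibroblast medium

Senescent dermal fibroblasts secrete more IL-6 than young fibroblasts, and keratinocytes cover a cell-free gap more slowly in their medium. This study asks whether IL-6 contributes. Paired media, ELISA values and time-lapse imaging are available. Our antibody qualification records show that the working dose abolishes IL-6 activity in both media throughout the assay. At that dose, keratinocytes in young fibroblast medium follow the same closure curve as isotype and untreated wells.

The design depends on whether normal IL-6 levels support closure in this system. When a baseline signal helps migration and an excess hinders it, complete neutralization can leave cells just as slow as before. Finding a rescue then requires closely spaced antibody doses in both media. Our records show that abolishing IL-6 activity has no effect on the control curve, so that concern does not apply, and we will use the saturating working dose.

Each independent pair of media will supply four conditions, with senescent and young medium each receiving antibody or the same amount of isotype IgG. Serum will serve as the positive control. The outcome will be percentage closure at a fixed time before control gaps seal, with replicate wells averaged within each batch.

We will divide the improvement over isotype in senescent medium by the difference between young and senescent isotype wells, and report this fraction with its uncertainty. A value near one will support IL-6 as a major mediator. A value confidently near zero will mean that removing IL-6 is insufficient, and we will examine other factors.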